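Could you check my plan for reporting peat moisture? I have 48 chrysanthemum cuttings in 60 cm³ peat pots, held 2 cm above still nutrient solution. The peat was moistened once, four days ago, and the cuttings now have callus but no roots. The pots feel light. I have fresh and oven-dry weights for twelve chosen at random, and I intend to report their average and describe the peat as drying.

Your plan is sound. Suspended pots can become very wet once three or more roots cling together across the gap and wick solution upward, and an average can then hide a mixture of wet and dry pots. Your cuttings have no roots, so that connection cannot exist.

For each sample, divide the grams lost in the oven by 60 and multiply by 100 to get percent water by volume. Report the mean and standard deviation, along with the gap and sampling day, and describe the peat as drying since its initial moistening.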